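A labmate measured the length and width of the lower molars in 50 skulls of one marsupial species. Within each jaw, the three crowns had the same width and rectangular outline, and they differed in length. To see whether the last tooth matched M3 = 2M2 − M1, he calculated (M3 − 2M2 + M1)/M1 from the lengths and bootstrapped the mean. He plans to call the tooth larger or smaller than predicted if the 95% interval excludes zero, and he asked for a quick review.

His plan is sound. Length and area can give opposite verdicts on a third molar when width changes along the row, because each area ratio is a length ratio times a width ratio. In these jaws, however, all three crowns share one width and outline. That width multiplies the top and bottom of his fraction equally and cancels, so area would return the same deviation for every animal. He can proceed with lengths, reading an interval above zero as larger than predicted and one below zero as smaller.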